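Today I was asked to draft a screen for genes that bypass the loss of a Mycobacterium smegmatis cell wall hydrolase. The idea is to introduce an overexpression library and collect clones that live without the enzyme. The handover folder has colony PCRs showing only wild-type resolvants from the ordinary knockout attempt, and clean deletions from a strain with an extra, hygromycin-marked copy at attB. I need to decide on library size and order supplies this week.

The whole screen assumes that cells lacking the hydrolase cannot grow, and nothing in this folder tests that. The mutant may simply have been outcompeted or sensitive to sucrose counterselection. If it is viable, almost any library clone would look like a rescue. Library size can wait.

First I'll reconfirm the native deletion, then try displacing the attB copy with an empty kanamycin vector. An equal amount of the same vector carrying the hydrolase goes into parallel cells. I'll use the screen's medium and temperature, leave hygromycin out, and give slow colonies time. Anything still hygromycin resistant probably retains the gene. Sensitive candidates get PCR and a Southern blot, and I'll compare true replacements per microgram.

If empty does about as well as control, I have a living null and there is no lethality to bypass. I'd propose studying its phenotype instead. If only the control works, the screen is justified. A few rare nulls would need sequencing for suppressors. Two failed transformations would settle nothing, and if exchange proves impossible I'll use depletion before ordering.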